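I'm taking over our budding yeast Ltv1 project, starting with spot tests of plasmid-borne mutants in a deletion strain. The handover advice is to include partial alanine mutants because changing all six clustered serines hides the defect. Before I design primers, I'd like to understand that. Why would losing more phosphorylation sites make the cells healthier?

The effect is established, but its cause is unsettled. S336A/S339A/S342A impairs growth, pre-40S release and rRNA processing, while the six-alanine mutant leaves them normal. The extra changes may loosen binding so that Ltv1 leaves without phosphorylation, or alter local structure so that residual phosphorylation elsewhere suffices.

Either way, partial mutants expose the defect, and healthy six-alanine cells don't show that phosphorylation is dispensable. I'll design that triple and two other subsets, spot them beside the full mutant, wild type and empty vector, and score after 3 days at 23 °C.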